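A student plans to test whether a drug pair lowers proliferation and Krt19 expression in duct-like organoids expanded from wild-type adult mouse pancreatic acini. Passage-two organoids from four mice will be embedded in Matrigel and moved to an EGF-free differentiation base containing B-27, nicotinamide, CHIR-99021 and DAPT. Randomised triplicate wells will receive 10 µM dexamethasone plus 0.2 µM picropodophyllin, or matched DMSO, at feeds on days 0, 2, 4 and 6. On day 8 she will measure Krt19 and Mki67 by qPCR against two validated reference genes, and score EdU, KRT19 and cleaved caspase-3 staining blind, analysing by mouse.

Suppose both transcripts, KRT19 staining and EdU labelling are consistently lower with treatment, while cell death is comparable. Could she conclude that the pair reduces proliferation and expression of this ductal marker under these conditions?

A lower Krt19 signal could arise simply because treated wells yield less material, so I would start there. Smaller organoids give less RNA, but two validated reference genes account for input. Recovery from Matrigel might favour certain organoids, yet it would have to distort the staining and the transcripts in the same direction across four mice. Nothing in the design suggests such a bias.

Cells could also disappear before being counted. If treatment killed dividing, KRT19-rich cells, the survivors would look quieter and less ductal. Cleaved caspase-3 on day 8 cannot exclude an earlier wave of death, but dosing continues through day 6, and comparable death gives no support to ongoing toxicity. Her claim also concerns the cultures overall, so it does not require every cell to have lowered its expression.

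The proliferation readouts protect each other. EdU labelling can fall because nucleoside uptake or metabolism changes, but that would not explain lower Mki67. Picropodophyllin can disturb microtubules as well as IGF-1 receptor signalling, which matters for mechanism, although an arrest by either route still reduces proliferation. Likewise, keratin reorganisation might alter KRT19 staining, but would not by itself lower the transcript.

As for the medium, EGF withdrawal, CHIR-99021 and DAPT may all affect growth or ductal character, and B-27 supplies insulin and corticosterone, which could modify the drug response. Both arms share that base and the same DMSO exposure, however. Controls might have become too quiescent to reveal a further decrease, but the consistently lower labelling you describe answers that concern. Single-drug arms would only be needed to say which compound is responsible or whether they interact.

Yes, she could conclude that the pair reduces proliferation and Krt19 expression under these conditions, and I would go ahead as planned. I am fairly confident that the risk of an artefact producing all these results is low. That conclusion stands without implying that the cells have regained acinar identity.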